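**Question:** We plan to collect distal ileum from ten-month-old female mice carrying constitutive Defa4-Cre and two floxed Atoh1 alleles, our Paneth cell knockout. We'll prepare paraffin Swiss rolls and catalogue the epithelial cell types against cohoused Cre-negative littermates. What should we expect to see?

**Best answer:** Your label "Paneth cell knockout" trusts one marker to pick out one population, at an age far beyond the 6–10 weeks where that description applies. Markers often reach other populations in settings that nobody originally surveyed. CD4, for example, distinguishes helper T cells from B cells in mice, yet stains a large B-cell subset in rat spleen. Your marker is the Cre driver and your new setting is age, so predicting from the label could underestimate the loss by whole lineages.

This cross does lose its cell type specificity as mice age, while keeping its regional specificity. Expect an ileum dominated by enterocytes, with Paneth, goblet and enteroendocrine cells depleted or absent, and a colon that retains its secretory cells. The evidence is thin and comes from mice that also overexpress TNF, so confirm it in your own ten-month-olds. Stain for lysozyme, MUC2 and chromogranin A, and count per crypt-villus unit against the littermates. Score tuft cells separately with DCLK1, since they may persist, and take each animal's colon as a positive control for all but lysozyme.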